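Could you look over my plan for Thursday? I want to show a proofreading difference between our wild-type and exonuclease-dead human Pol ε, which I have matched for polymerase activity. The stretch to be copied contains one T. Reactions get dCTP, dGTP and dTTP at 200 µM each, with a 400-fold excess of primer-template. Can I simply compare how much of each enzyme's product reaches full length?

Yes. That comparison can mislead at a template C without dGTP, where wild-type Pol ε inserts mainly A and gets through about as readily as exonuclease-dead enzyme. Your test base is T, with high dNTPs and excess DNA, so proofreading should show as reduced read-through.

Go ahead at 37 °C, sampling each minute for four minutes. Compute 100 × full-length / (full-length + stalled), leaving out unextended primer, and average the values if they are steady. Findings vary among labs, so check in this run that wild type comes out lower.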